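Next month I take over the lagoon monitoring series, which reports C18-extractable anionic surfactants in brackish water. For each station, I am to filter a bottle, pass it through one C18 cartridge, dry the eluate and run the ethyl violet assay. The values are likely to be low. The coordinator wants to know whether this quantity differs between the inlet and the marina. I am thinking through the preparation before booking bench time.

Trace surfactants in brackish water make me think about the drying step. When a method uses both C18 and carbon, evaporating their eluates together can lower the readings, as it does in an estuarine water. I would then measure each eluate by itself and sum the results.

This series uses a single cartridge, though, and reports only what C18 extracts. There is no second eluate to mix in. I will dry each station's eluate, redissolve it, assay it and subtract the procedural blank as usual, then compare the inlet with the marina.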